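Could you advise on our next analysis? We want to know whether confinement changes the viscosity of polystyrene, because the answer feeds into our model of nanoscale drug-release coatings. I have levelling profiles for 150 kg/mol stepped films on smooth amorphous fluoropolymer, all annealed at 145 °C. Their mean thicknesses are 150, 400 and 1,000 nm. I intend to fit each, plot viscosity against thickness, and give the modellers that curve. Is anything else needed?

Yes, you need to account for slip, or you will create a thickness trend even if viscosity is constant.

Your chains should have a slip length b of about 320 nm. On this coating, b flattens out near 300–350 nm beyond roughly 100 kg/mol, with its scale set by monomer size multiplied by the monomer count between entanglements. An allowance of tens of nanometres works only for short chains.

A no-slip fit divides viscosity by about 1 + 3b/h₀, where h₀ is mean thickness. Your factors are roughly 7, 3.4 and 2, so even your thickest film is no bulk reference.

Here is what I would do:

1. Anneal matching films on bare silicon and fluoropolymer side by side at each thickness.
2. Fit the silicon profiles with b = 0 to get v, surface tension divided by viscosity.
3. Fix v and the thicknesses, then fit b on the coating using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].
4. Confirm collapse against x/t^(1/4) and similar b at all thicknesses.

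Give the modellers a confinement effect only if it also appears on silicon.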